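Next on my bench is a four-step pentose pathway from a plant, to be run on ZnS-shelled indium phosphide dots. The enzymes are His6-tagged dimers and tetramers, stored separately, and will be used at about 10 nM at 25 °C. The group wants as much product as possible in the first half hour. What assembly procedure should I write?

Each protein has several handles for a surface that catches them quickly and holds on. A network made from such pieces tends to set as it grows, with newcomers attaching to whatever is already exposed. Timing can therefore matter even when composition is fixed.

In my tube, the dots are the junctions and the enzymes the links. Those added consecutively will probably lie near each other, so a careless sequence could separate an intermediate's maker from its user. I'd get less early product and might decide that plant enzymes channel poorly.

With glycolytic enzymes, following the pathway during addition can improve flux over premixing, whereas going backward can reduce it. Findings elsewhere are uneven, so I can only suspect that this carries over.

Version A will start with all the dots in buffer and receive the enzymes in reaction order, gently mixed, at 10-minute intervals. Version B will alternate quarter portions of dots with successive enzymes, also at 10-minute intervals. That can add more flux, presumably because fresh surface incorporates more enzyme. I'll equalize enzyme concentrations and final incubation, run unshaken triplicates against premixed and dot-free controls, and write up the quickest.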